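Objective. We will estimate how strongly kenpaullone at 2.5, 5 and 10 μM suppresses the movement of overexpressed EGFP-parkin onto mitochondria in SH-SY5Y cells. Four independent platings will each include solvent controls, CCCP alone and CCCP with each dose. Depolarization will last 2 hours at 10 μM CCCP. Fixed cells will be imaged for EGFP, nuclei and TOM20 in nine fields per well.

Rationale. Under these conditions, punctum number, area and intensity all respond to depolarization, but mean number can miss partial kenpaullone inhibition that the other two capture. Separation of the solvent and CCCP controls will therefore serve only as evidence that stimulation worked.

Measurements. Segmentation limits will accommodate the largest parkin clusters and will be fixed before doses are unblinded. Two endpoints will be computed for every cell:

Relative intensity = mean EGFP in puncta / mean EGFP in the same cell's cytoplasm excluding puncta.

Total area = sum of the areas of all that cell's puncta.

Cells with no puncta will enter the area analysis as zeros and be omitted from the ratio. Their frequency will be reported for each condition. TOM20 images will be reviewed for drug-related changes in clustering, which might influence either endpoint apart from recruitment.

Inference. Values will be averaged by well, and each dose will be compared with CCCP alone within its plating. Counts will be tabulated as a secondary outcome. Where intensity and area fall consistently and mitochondrial clustering is comparable, we will conclude that recruitment is inhibited even if counts hold steady.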